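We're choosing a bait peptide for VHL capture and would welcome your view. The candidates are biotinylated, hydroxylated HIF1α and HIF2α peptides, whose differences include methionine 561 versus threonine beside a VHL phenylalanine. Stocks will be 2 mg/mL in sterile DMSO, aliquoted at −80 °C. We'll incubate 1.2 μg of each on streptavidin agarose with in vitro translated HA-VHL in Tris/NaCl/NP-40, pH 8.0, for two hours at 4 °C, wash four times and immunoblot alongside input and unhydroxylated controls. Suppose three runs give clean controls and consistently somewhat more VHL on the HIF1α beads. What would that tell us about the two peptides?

If this ranking proved wrong despite clean controls, I would look for something that changed one bait before it met VHL, since input and unhydroxylated lanes would miss that. Methionine 561 is a candidate, because DMSO can oxidise it to the sulfoxide. But that reaction generally needs strong acid, halide or heat, and should be very slow in aliquots at −80 °C or during two cold hours at pH 8. A substantial fraction would have to oxidise to matter. It would also most plausibly weaken a hydrophobic contact with phenylalanine, shrinking HIF1α's advantage instead of creating it.

Unequal bait loading would be invisible too. However, equal masses of similarly sized peptides give similar molar amounts, and roughly half a nanomole of bait should vastly exceed the translated VHL. Small loading differences are therefore a less likely explanation, assuming comparable length and purity.

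I would take the result as showing that both peptides capture VHL in a hydroxylation-dependent way, with HIF1α doing so somewhat better, consistent with modestly tighter binding or slower loss during washing. I would choose HIF1α as bait and keep the handling as planned. Attributing the advantage specifically to methionine 561 would require residue swaps, since the peptides differ elsewhere too.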